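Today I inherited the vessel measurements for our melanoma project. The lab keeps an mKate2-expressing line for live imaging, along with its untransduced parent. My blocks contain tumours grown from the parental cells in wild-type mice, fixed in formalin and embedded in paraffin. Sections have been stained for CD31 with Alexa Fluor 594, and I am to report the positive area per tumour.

The obvious first move is to threshold the Texas Red images and divide positive area by tumour area. I only need to consider whether anything else would be counted in that channel.

With tumours from our labelled line, I would worry. mKate2 can still fluoresce after formalin, wax and dewaxing, so expressing cells could appear with Alexa Fluor 594 and swell the vessel measurement. These tumours came from the parental line, however, and the hosts were wild type. There is no reporter in the blocks, and the existing slides are suitable.

I will therefore use one exposure that avoids saturation and look at the routine no-primary control for background, particularly from red blood cells. I will outline viable tumour, leave out folds and necrosis, and apply a single threshold across the batch. After checking that the masks follow vessels, I will calculate 100 times the CD31-positive area divided by the outlined area. Each tumour will contribute one value, pooled across its sampled fields.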